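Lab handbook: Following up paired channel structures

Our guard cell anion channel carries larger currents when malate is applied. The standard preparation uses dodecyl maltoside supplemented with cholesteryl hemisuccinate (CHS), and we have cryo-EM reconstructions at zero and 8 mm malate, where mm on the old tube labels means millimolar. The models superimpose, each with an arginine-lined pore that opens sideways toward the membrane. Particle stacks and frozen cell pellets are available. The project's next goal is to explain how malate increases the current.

Both samples contain a possible competitor. The sterol of CHS can lodge in the side openings, or fenestrations, while its succinate binds the malate-coordinating arginines, apparently trapping lipid-plugged states. Adding more malate is unreliable because CHS concentrates in micelles. Steps 2 and 3 matter most.

1. Inspect both maps for sterols with head groups touching the arginines. Malate density elsewhere in the pore does not exclude competition at these sites.

2. Repurify without CHS from solubilization onward, since bound CHS may survive later washes. Extraction in dodecyl maltoside followed by exchange into lauryl maltose neopentyl glycol (LMNG) can work. Keep other conditions fixed, and collect data with and without malate to separate its effects from those of removing CHS.

3. Classify on the pore and fenestrations without symmetry, giving every dataset equal effort. Symmetric averaging blurs asymmetric lipids, and unplugged particles may be a minority. Compare pore contents and side chains, because backbones may differ by only about 1 Å.

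4. Identify the remaining densities. Chains of 16–18 carbons suggest phospholipid, whereas LMNG tails have about ten. Lipid extraction and tandem mass spectrometry can confirm that a lipid is present, but cannot locate it.

5. Calculate pore radii with and without the modeled lipids to tell a plug from a protein constriction. Bare chloride needs a radius of about 1.8 Å.

6. Test contacts by mutagenesis and patch clamp, and simulate permeation under voltage. A pore that is wide at zero voltage may still need to rearrange to conduct.

Until the comparison is complete, write only that no malate-dependent change was detected in the presence of CHS. Competition is inferred from overlapping sites in one channel, and lipid gating in native membranes remains a hypothesis. If omitting CHS makes no difference, proceed to bilayers and voltage.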